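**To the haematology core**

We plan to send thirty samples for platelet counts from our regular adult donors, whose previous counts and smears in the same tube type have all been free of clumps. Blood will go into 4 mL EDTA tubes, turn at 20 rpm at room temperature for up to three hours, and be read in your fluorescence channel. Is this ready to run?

**Reply**

The usual worry is the occasional person whose platelets clump in EDTA, but your donors' records set that aside.

Your plan does also hold living cells together for hours, which can let the form being measured turn into one that is missed. That requires the cells to stay able to react under the holding conditions. In citrate they do: gentle rotation promotes clumping and roughly doubles the three-hour loss to about 30%, making normal counts look mildly low. Magnesium sulfate, though steady upright, loses a similar amount on a mixer.

Your tubes contain EDTA, however, in which three hours of this rotation changes the count by only 1–2%. Go ahead with the mixer and the schedule as written. Report the counts as measured, with no allowance for loss, and read any low result as you ordinarily would.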